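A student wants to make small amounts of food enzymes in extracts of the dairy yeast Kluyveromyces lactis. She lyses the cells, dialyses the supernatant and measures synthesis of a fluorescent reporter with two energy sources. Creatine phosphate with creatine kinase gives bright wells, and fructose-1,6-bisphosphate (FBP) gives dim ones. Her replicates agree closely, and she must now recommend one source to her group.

**Can she reject FBP?**

She cannot yet. Dialysis probably removes small molecules needed for glycolysis, which FBP depends on and the creatine system bypasses.

**What should she do next?**

She should remake the extract, leave half undialysed, and compare both sources in both halves with one reporter. In Pichia, crude extract can reverse the ranking, with FBP yielding about double. Evidence is limited, so her yeast needs its own test.

**Could she just add NAD and phosphate?**

That appears not to replace what is lost, and NAD can reduce yield in crude extract.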